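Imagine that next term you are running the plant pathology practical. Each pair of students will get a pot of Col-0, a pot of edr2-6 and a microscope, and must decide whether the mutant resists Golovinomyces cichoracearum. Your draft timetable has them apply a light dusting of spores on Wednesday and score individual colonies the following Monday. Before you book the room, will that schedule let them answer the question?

Your class could count perfectly and still get the wrong answer. Five days after a light dusting, the fungus looks much the same on both plants. Give it a heavy start and a full week, though, and edr2-6 has around eighty percent fewer conidiophores per leaf area. So have the students inoculate three-week-old plants together at roughly 100 conidia per square millimeter. On day seven they stain with trypan blue and, because the colonies run together, count mature conidiophores per area in random fields, dead and bare ones included. Book the room for consecutive Wednesdays.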